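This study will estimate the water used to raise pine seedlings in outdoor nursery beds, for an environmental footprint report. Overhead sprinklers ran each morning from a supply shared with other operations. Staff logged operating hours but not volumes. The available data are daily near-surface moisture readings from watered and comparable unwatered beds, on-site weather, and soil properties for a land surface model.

A quick estimate assuming round-the-clock watering could overstate the footprint by roughly half while correlating closely with weekly use. Modeled soil can remain systematically wetter under pulses, probably because evaporation is lower, and a discrepancy of 0.01 cm³/cm³ can shift inferred water by 20% or more.

All simulations will therefore follow the logged hours, with gaps handled by reporting results across plausible schedules. Unwatered beds will reveal model offsets. Readings will not be rescaled to an unirrigated climatology.

Each window, initially 18 days, will use 100 amounts spread evenly around expected use. Weights will equal exp(−Σ(observed − simulated)²/(2σ²)), σ being the observation error standard deviation. We will normalize them, deduct precipitation from the weighted mean input, and resample states between windows.

Support for the schedule effect is uneven across laboratories, and its size in nursery soil is uncertain. The analyst must first retrieve known synthetic totals under logged and continuous timing. Seasonal bias will determine the final window length and whether the estimate is acceptable.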